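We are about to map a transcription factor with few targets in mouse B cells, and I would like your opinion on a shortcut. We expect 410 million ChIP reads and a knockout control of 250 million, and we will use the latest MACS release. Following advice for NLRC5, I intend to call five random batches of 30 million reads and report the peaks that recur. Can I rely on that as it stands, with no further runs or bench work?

No, check it in your own data. Very deep libraries lose real NLRC5 peaks in mouse T cells under MACS2 2.0.10, but neither that loss nor the best batch size necessarily carries over. Your deeper control doesn't settle it, since absolute depth may be responsible.

Call the full library alongside your five batches, with identical control and default settings, and compare coordinates. Test recurring peaks that the full call lacks with a biological replicate or ChIP-qPCR against the knockout, because batches share artifacts. Use the batches if those sites are confirmed, and otherwise keep every read.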